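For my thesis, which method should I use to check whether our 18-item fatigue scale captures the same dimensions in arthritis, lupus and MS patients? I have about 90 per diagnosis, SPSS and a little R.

I'd use multigroup confirmatory factor analysis to test measurement invariance, provided you have an expected structure from the scale's design or earlier work. SPSS needs Amos for this, but it takes only a few lines in R's lavaan package.

Fit the model in each diagnosis separately, then test three increasingly strict models using the group argument:

- The configural model asks whether the same items belong to the same factors. Look for CFI near .95 and RMSEA and SRMR below about .08.
- The metric model adds group.equal = "loadings" and asks whether items relate to those factors equally strongly. These first two steps answer your question.
- The scalar model also equates intercepts, which you need for comparing mean fatigue between diagnoses.

With five or more response options and no severe skew, use estimator = "MLR" and missing = "fiml". Otherwise, declare the items ordered, use WLSMV and constrain thresholds. Tabulate responses by diagnosis first, because a category that is empty in one group will need merging in all three for WLSMV.

Compare steps with lavTestLRT and changes in fit. A CFI drop above .01 is the usual warning, although .005 is suggested for samples this small. If a step fails, free one or two clinically plausible items and report partial invariance.

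Ninety per group is thin for 18 items, so describe a pass as no evidence of substantial differences. There are two good alternatives:

- If the structure is unknown or fits badly, run exploratory factor analysis per group with principal axis factoring and oblimin, choosing the factor count by parallel analysis. Rotate to a common target and calculate Tucker's congruence, where .95 suggests equivalence and .85 to .94 fair similarity. Each solution absorbs its own noise, so even identical dimensions can miss .95. Before calling them different, fit the groups jointly and see how much fit equal loadings cost.
- If the multigroup model won't converge, a MIMIC model uses all 270 patients with diagnosis as a predictor. It can detect biased items but assumes equal loadings.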